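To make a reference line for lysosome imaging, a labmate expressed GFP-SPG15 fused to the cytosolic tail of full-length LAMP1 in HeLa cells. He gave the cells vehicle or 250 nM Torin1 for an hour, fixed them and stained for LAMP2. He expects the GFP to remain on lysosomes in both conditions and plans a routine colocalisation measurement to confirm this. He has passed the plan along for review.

A hasty prediction that Torin1 will disperse this SPG15 would mistake how it is attached. That loss occurs when SPG15 relies on Rag-dependent recruitment from the cytosol, which drug-trapped mTORC1 may obstruct. His construct is fused to LAMP1 and held in the membrane by a transmembrane segment, so there is no recruitment step to obstruct. His expectation is sound. He should measure the fraction of GFP signal overlapping LAMP2 in each cell, using identical settings, and compare Torin1 with vehicle within each replicate as planned.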